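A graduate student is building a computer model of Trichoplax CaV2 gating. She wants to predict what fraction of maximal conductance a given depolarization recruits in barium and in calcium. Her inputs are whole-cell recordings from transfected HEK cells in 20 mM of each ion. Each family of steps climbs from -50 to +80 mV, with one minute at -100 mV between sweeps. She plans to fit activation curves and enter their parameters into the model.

**Question 1. Can she take the parameters from her existing recordings?**

She should not use the Ba2+ recordings. Through this channel, Ba2+ current dwindles with successive pulses, and even her one-minute rests do not protect it. The most positive voltages came last, so they lost the most current. The fitted midpoint will probably be too negative, making the model channel open too readily. Ca2+ currents are stable, so part of the apparent difference between ions would be an artifact.

**Question 2. How should she collect replacements?**

The essential change is a short, strong hyperpolarization before every test, which stops the decay. She should choose cells with around 100 pA of Ca2+ current, limiting voltage error when Ba2+ increases it, and use this sequence in both ions.

1. Record a brief baseline at -100 mV.
2. Apply -200 mV for 50 ms.
3. Move immediately to the test voltage, covering -50 to +80 mV across sweeps. Try 200 ms, making sure the current has peaked.
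4. Rest at -100 mV for 30 s. Shorten this only if repeated responses remain constant, because ordinary recovery from prolonged inactivation is slow too.

She can then calculate G = I/(V - Vrev), where Vrev is the reversal potential, and fit G/Gmax = 1/(1 + exp((Vhalf - V)/k)) for the midpoint Vhalf and slope factor k.

**Question 3. What should she verify before running the model?**

The prepulse's mechanism is unknown, so she needs a direct control. In each ion, she should repeat a +10 mV step with and without it and graph peak against pulse number. The Ba2+ series should flatten while Ca2+ responses stay the same. She should also track leak, as -200 mV is hard on seals. Fading that affects both ions or persists with the prepulse probably has a different origin. As a rough guide, she should expect midpoints near -10 mV in Ba2+ and +5 mV in Ca2+.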